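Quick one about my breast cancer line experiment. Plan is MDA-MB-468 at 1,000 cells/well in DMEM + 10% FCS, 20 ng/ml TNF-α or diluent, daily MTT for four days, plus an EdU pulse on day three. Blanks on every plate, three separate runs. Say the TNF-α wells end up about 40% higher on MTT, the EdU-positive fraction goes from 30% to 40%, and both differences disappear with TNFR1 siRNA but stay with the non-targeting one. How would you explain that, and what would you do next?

Let's follow one cell through the experiment. It attaches at low density, with plenty of serum and space. Within minutes of TNF-α arriving, TNFR1 assembles a complex that activates NF-κB and MAP kinases. Over the next hours, the cell makes survival proteins such as c-FLIP and may raise cyclin D1. Even with a doubling every day or two, our 1,000 cells become roughly 4,000 to 16,000, so in an ordinary 96-well plate they should still have room to cycle when we measure them.

Could the same receptor kill our cell instead? It can engage caspase-8, particularly when protein synthesis or NF-κB is blocked, but we are blocking neither. Death would also lower MTT, whereas ours rises. To fake the EdU increase by selection alone, we would have to lose about a quarter of all cells, exclusively from the unlabelled group, and the survivors would then need nearly twice the MTT activity each. Some apoptosis may occur, but it is a poor explanation for this pattern.

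We might also wonder whether the cell simply reduces more MTT because it is larger or metabolically busier. That could contribute to the 40%, but it would not put more nuclei into S phase. Conversely, a slower S phase could raise EdU labelling, but would not produce more cells. Together, the two readouts favour faster growth, and the siRNA comparison ties both to the receptor.

So we would conclude that TNF-α promotes net proliferation of these cells through TNFR1. Next, we would count cells directly to size the effect and confirm receptor dependence with a second siRNA or a rescue. Then we would look for early p65, ERK and JNK activation and later STAT3 phosphorylation, and block whichever responds to see whether the EdU increase disappears. We would add annexin V at that stage, because blocking NF-κB can turn this growth signal into a death signal.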